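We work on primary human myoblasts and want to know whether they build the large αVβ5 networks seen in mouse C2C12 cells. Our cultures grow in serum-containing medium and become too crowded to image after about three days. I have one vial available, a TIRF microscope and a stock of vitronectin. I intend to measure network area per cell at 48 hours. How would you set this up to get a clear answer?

Most people would plate on vitronectin alone, but an empty result would tell you little. Even C2C12 cells need around ten days to build large networks there, compared with one to three on fibrillar collagen I. That difference is based on representative images and may not carry over to human cells, so test both.

Blend ice-cold rat-tail collagen I (3–4 mg/mL) 8:1:1 with 10× DMEM and 10× reconstitution buffer. The mixture should contain 26 mM bicarbonate and 20 mM HEPES, at about pH 7.4. Spin it (9,000 g, 3 minutes, 4 °C), apply a very thin layer to cold coverslips, and wait 5 minutes on ice. Set it for 30 minutes at 37 °C in 5% CO₂ and keep it wet. Coat other coverslips with 5 µg/mL vitronectin.

Include C2C12 cells in 10% serum on collagen as a positive control. At 24, 48 and 72 hours, score the fraction of cells with interconnected αVβ5 and stonin1 staining that excludes paxillin. Take areas from those outlines, since clathrin would reveal only scattered fragments.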